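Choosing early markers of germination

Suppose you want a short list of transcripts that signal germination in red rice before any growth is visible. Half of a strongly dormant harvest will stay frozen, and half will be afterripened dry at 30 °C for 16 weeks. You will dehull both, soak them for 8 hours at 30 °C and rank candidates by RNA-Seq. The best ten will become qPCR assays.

In one red rice at least, seeds given this treatment yield an RNA Integrity Number (RIN) of about 6–7 after soaking, whereas dormant seeds yield 8–9. The afterripened seeds nevertheless germinate fully. A routine threshold of 7 or 8 could therefore remove every sample in which your markers are to be found.

Arrange for the facility to take values near 6, and make trial extractions from both soaked lots. If their scores differ, extract leftover powder from each by another method suited to starchy seeds. If there is no gap, or the new method closes it, use the successful method throughout and retain your threshold.

If only the afterripened RNA remains low, sequence both groups with the same kit and input, and state that RIN is confounded with dormancy status. Compare transcript counts, the most abundant transcripts and clustering for gross distortion. Because an individual candidate could still reflect RNA breakage, examine its read coverage in both groups. Design the ten assays for candidates whose difference holds along the transcript.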